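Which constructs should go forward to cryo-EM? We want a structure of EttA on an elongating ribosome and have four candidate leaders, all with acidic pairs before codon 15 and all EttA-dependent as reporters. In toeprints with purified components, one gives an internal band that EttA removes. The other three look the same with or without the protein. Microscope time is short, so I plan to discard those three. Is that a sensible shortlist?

Keep them for one more experiment. Toeprints report only ribosomes still on the message, and acidic peptides may make them fall off. Your three quiet leaders could all contain sites of action.

Add EttA-EQ2, the ATPase-deficient mutant with both Walker B glutamates replaced by glutamine. It enters an empty E site and stays. Some ribosomes get trapped at initiation, but enough can reach the motif to be captured there. Repress its expression until induction, because it arrests growth.

Translate each leader and a version with the acidic pair changed to asparagine or glutamine, using buffer, active EttA or EQ2. Start at 5 µM protein and reduce EQ2 if you see only initiation. Include retapamulin lanes, ribosome-free controls and ladders. The P site lies about 15–16 nucleotides upstream of the band.

Shortlist any additional leader whose internal EQ2 band disappears in the neutralised template's EQ2 lane. The evidence behind this approach is limited, and capture does not prove drop-off, so confirm each site with reporter point mutations before making grids.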